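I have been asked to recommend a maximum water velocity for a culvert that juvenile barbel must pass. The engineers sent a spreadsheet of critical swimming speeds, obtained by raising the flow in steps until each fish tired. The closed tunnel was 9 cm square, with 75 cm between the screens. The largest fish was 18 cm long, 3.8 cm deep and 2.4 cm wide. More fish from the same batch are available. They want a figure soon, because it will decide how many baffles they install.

That fish fills almost 9% of the tunnel's cross-section. This passes the conventional 10% blockage rule, but at that level critical speed can come out a fifth to a quarter lower than in a roomy section. My culvert limit would inherit the error, and we might pay for unnecessary baffles.

The likely reasons are that water accelerates unevenly around the body, and that confined fish rely on quicker beats and bursts instead of widening their strokes. This happens even when the tail clears the walls easily.

Could I rescue the spreadsheet? The standard multiplier is 1 + 0.4(L/T)b^1.5, with L for body length, T for maximum thickness and b for fractional blockage. It adds about 8% here, which would leave most of the likely gap. I need new measurements.

1. The largest fish has an area of A = π × 3.8 × 2.4 / 4, or 7.2 cm².
2. Design work needs absolute speeds, so I choose b = 0.02.
3. The internal side is √(A/b), which rounds up to 19 cm. If the pump cannot supply that, I need more than 12 cm to stay under 5%.
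4. The screens must be at least four body lengths apart, or 72 cm, so fish can burst and recover position.
5. Before accepting a compact section, I will compare it with the 19 cm one, using size-matched fish, separate calibrations, and identical increments and fatigue criteria. Another tight tunnel could simply share the bias.
6. I will film from above, watching for repeated surging and retreating, and for tail amplitude levelling off while frequency climbs.

The evidence behind these limits comes from juvenile grass carp, so the penalty in barbel is uncertain. The 5% ceiling is only a precaution, and even 2% is not proven free of bias. I will base the culvert figure on the new speeds and flag that it needs checking in open-channel flow.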